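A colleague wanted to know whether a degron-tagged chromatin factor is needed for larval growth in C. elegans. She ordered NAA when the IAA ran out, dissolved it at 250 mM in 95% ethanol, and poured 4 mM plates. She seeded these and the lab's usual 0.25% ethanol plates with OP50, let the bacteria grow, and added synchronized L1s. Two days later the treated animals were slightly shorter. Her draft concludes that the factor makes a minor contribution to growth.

The conclusion is premature, because smaller worms may simply have had less to eat. At this dose, NAA from ethanol shares IAA's drawback: lawns tend to grow less well on either than on water-dissolved K-NAA. Having the same active ion does not make the two NAA preparations interchangeable. Her treated plates also held 95 × 4 / 250 = 1.52% ethanol, six times the control level.

She should repeat the assay with K-NAA and IAA side by side, beginning at 1 mM and going higher only if the protein persists in the relevant cells. K-NAA needs plain control plates, while IAA needs matched ethanol, which is 0.38% at 1 mM with her stock recipe. Untagged worms belong in every condition.

Support for the lawn effect is limited and qualitative, so she should compare equally seeded plates before the larvae go on. If they differ, she can feed equal portions of concentrated bacteria.

The word "minor" also needs testing. One auxin can arrest larvae that keep developing on the other, and neither is dependably the better choice.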